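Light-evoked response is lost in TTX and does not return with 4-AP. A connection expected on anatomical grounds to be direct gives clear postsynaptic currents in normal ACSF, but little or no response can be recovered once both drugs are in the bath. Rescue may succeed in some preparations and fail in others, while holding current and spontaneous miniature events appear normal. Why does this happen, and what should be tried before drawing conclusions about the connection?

The likeliest cause is that light alone isn't depolarising the terminals enough. In normal ACSF, a modest photocurrent only has to trigger a spike somewhere along the axon. In TTX, it must open calcium channels at the bouton itself, so rescue depends heavily on expression and illumination. Normal minis show that the postsynaptic side works, but say little about this step.

First, centre the light on the recorded cell's dendrites, raise the intensity and lengthen pulses to 5 to 10 ms, leaving 20 to 30 seconds between them. Expect a later, slower response. Next, consider insufficient potassium channel block. With 1 µM TTX, start at 100 µM fresh 4-AP, allow ten minutes, then increase towards 1 mM, checking the pH. Raising calcium to 3 or 4 mM can also help. If rescue tracks fluorescence across animals, allow longer expression or use a higher titre.

The connection could still be polysynaptic, since anatomical overlap doesn't guarantee synapses onto that cell type. The best discriminator is a known direct target of the same axons in the same slice. If that recovers while your cells repeatedly don't, an indirect route becomes likely. If neither recovers, the test is uninformative.

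In that case, rely on short latency, jitter below about 0.5 ms and persistence in high divalents (around 4 mM each of calcium and magnesium), and describe the connection as putatively monosynaptic.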